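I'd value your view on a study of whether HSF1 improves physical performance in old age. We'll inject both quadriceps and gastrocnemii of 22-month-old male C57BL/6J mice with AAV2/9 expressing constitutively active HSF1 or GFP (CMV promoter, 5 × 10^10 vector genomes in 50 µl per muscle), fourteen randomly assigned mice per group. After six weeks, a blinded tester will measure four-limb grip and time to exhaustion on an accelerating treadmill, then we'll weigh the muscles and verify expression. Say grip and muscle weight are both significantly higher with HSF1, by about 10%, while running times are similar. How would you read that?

Grip and muscle weight rising together makes sense, since force scales roughly with cross-sectional area, and randomisation and blinding make the difference credible. Could the controls have been harmed, making HSF1 look better? Both groups get the same needle, volume, capsid and dose, and injection damage should have largely healed by six weeks. That leaves GFP itself, which would have to cost about a tenth of the muscle's mass. At this ordinary dose and duration it is generally well tolerated in C57BL/6 muscle, so I'm comfortable with that baseline.

Similar running times fit too. Treadmill exhaustion depends heavily on oxygen delivery and oxidative metabolism, so somewhat larger leg muscles needn't extend it, although fourteen per group could miss a small change. And because grip rose in proportion to weight, the extra muscle could account for the gain without any improvement in force per gram.

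With expression confirmed, I'd conclude that six weeks of active HSF1 modestly increases muscle mass and strength in old male mice, with no detectable benefit to endurance.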